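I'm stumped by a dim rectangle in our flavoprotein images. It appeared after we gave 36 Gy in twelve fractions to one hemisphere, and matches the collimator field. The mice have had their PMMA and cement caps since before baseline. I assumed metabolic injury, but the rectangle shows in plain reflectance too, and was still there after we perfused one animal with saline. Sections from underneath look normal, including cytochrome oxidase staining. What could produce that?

The rectangle is most likely a radiation-induced optical change in the cap. Its presence in reflectance, persistence after perfusion and normal histology all argue against blood or cortical metabolism.

Implanted PMMA and cement windows can lose clarity at doses like yours, even though PMMA itself usually needs kilogray doses to discolor. The mechanism is uncertain, but the sharp outline makes the cement or adhesive my first suspect. The other candidate is a local tissue reaction, with skull clouding, fibrosis or separation from the cement.

Lift the cap from a perfused animal and image the cap, skull and exposed brain separately, using blue and green reflectance and your flavoprotein settings. Whichever layer carries the rectangle is responsible. Also give a spare PMMA and cement assembly the same fractions with half outside the field. Image it promptly, because induced color can fade.

Next time, irradiate first and fit caps once the scalp and body weight permit, comparing with age-matched shams capped at the same time. If you need a baseline, try another material or a cover you can remove for irradiation, and confirm that it stays clear in living irradiated mice. If the skull changes, consider a cranial window or terminal imaging of exposed cortex.

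For existing data, neither the baseline nor the other hemisphere controls for this. ΔF/F cancels simple attenuation, but not blur or altered cap autofluorescence. Check whether responses step down at the rectangle's edge, and confirm any deficit with the cap off before calling it metabolic injury.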